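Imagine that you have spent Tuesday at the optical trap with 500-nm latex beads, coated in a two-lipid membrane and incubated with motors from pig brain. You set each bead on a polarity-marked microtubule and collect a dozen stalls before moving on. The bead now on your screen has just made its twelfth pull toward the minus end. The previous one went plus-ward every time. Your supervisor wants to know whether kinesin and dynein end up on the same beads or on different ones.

Let that bead tumble, and then ask it again. This matters more than any number of extra stalls, because over nine tenths of its surface is out of the microtubule's reach. Your twelve pulls tell you that dynein is working underneath, and leave the rest unexplored.

Won't the other motors diffuse around? They may, but they cross the contact patch in roughly ten milliseconds and need hundreds to bind. The bead probably cannot roll much, either. Those explanations are tentative, but you can look for reversals directly.

Here is the sequence. Give the bead about 45 seconds to act and note several stalls. Lift it away from both microtubule and coverslip. Cut the trap for a moment, keeping your eye on the bead. Catch it, put it back on the same microtubule, and record. Keep going, and call it "both" when you have clear stalls each way.

When do you give up? Call the plus-ward share of your one-way first placements p. For similar beads and independent placements, you overlook a motor with probability pⁿ + (1−p)ⁿ, where n counts active placements. Six gets you under 5% when p is a half, but you need fourteen when it is a fifth. And for your supervisor, if every bead has both motors, a fraction 2p(1−p) should reverse on one retest. If the motors occupy different beads, none should.

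Then confirm with ciliobrevin, which inhibits dynein and leaves kinesin free. Beads hiding kinesin should keep moving, now plus-ward. Be wary of kinesin tail peptide, which appears to lock beads onto the track. Try pulling an arrested bead off, since an anchored one says nothing about dynein.

Finally, hold diameter constant, because bigger beads reverse more readily by themselves, and remeasure reversal rates whenever you change the membrane.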